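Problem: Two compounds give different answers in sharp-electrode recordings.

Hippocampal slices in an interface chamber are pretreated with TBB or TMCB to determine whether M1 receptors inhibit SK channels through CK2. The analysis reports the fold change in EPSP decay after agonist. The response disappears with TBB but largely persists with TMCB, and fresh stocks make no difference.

Likely cause: Both compounds can lengthen EPSPs unaided, TBB more strongly and even during SK blockade. Fold changes hide the elevated baseline, so a ceiling resembles pathway block although SK inhibition continues.

Check: Published findings conflict, so compare absolute pre-agonist time constants against vehicle on your rig.

Remedy: Switch to perforated-patch voltage clamp. Collect baseline, agonist and 100 nM apamin tail currents in every cell, then calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin). Attribute the response to CK2 only if the inhibitors raise F from its vehicle value toward 1.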